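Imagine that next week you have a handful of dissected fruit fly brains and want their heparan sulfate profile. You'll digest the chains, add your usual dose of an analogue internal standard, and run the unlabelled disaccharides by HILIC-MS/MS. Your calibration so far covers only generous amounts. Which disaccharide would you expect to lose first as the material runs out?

Compare two blanks before you bet: pure solvent, and solvent containing just your working dose of internal standard. Run them before anything concentrated, and read every channel. You probably chose the fragile trisulfated species, yet ΔUA,2S-GlcNAc,6S can go first. The evidence is slim, but the leading explanation is background from the standard. A peak in both blanks sends you hunting for contamination or carry-over. A peak only with the spike makes a smaller dose or another lot worth trying. Don't blame fragility or poor ionisation until both blanks are clean.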